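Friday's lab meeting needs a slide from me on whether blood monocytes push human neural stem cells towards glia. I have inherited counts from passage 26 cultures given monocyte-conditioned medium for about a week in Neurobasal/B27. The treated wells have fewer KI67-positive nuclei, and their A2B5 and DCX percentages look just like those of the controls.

I cannot answer no yet. Extended passaging can remove the glial response, and Neurobasal/B27 can obscure differentiation even when division visibly slows. I will propose rerunning with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27, beside the original base, using one conditioned batch, matched cell-free controls and a known inducer. These concerns rest on a single line, so ours needs that direct check. The slide will call the glial question unresolved until young cells have been tested in media where the inducer works.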